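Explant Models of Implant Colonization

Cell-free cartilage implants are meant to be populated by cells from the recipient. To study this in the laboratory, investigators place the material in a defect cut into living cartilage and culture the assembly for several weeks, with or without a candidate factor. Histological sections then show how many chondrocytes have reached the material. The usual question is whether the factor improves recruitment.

Score erosion of the articular surface in every section used for counting, and interpret the two results together. Cells on the implant appear to come mainly from surface matrix that loosens during culture. Counts alone can therefore reward a decaying control and penalize a protective factor.

Work with coded vertical sections, using freshly fixed tissue as the reference. An intact surface scores 0, loss of its thin covering (the lamina splendens) scores 1, moderate superficial erosion scores 2, and complete surface loss scores 3. Let each explant contribute one summary of each measurement. At every time point, report the overall treatment difference and the difference among explants of similar grade. The latter requires groups whose grades overlap.

When colonization and erosion rise together, suspect release. When both fall, suspect protection, without ruling out attraction. Greater colonization with no greater erosion is better evidence of recruitment, although proliferation remains possible.

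This pattern is correlational and has not appeared consistently across laboratories, and the matched comparison is unvalidated. Check whether counts track erosion in your own explants from several animals. Seeded scaffolds and living joints have other cell sources and may behave differently.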